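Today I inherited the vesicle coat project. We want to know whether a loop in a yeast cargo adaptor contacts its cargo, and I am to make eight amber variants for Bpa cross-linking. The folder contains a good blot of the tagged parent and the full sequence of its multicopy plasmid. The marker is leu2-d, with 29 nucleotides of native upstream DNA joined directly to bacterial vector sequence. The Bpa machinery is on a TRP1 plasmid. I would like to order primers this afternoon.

Leucine selection with Bpa reminds me to check how much upstream DNA came with the marker. Trouble is reported for pESC-LEU, where a leucine tRNA gene begins 463 nucleotides ahead of the start codon and impairs incorporation. There, the fix is to cut out the HpaI–SfoI piece first. My sequence shows only 29 native nucleotides on that side, so the fragment ends well short of the tRNA gene. This backbone needs no repair. I will order the eight primer pairs and mutate the existing parent, with the usual no-Bpa and no-light controls to follow.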